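Can a badly inflamed lung give a reassuring cell count? Toxicologists rank inhaled fibres by washing immune cells out of mouse lungs. Long mineral fibres can cause severe damage yet yield modest counts, possibly because congested tissue holds cells back. Sections of unwashed lung reveal the damage that the wash misses.

The general danger is that a treatment may change how easily something is collected, as well as how much there is.

**Exercise**

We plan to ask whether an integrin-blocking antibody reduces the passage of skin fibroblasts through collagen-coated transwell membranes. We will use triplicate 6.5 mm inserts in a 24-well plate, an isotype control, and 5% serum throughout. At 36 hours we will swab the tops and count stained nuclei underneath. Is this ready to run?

**Solution**

The stained membrane, like the lung wash, samples only some of the cells, and the antibody could change which ones. The direction is reversed, however: here it is the cells that let go which escape collection. Weaker grip could be mistaken for reduced passage.

Carcinoma cells can cross a membrane and drop off, especially during long incubations with serum on both sides. Fibroblasts may too, so add a check before running. Pellet the lower medium and count viable cells. Fix the well floor in 70% ethanol and count about eight fields. Convert to totals using 1.9 cm² for the floor and 0.33 cm² for the membrane. Claim reduced passage only if the combined total falls.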